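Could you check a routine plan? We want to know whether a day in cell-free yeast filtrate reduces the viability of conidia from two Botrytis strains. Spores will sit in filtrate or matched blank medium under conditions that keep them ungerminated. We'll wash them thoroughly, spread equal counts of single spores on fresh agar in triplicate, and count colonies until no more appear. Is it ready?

You are judging survival by growth, which can mislead in antagonism work. On a coculture plate, the fungus expands while its opponent acts, so a small colony may be alive but restrained, and a large one may have died late. That is why such screens need a transfer to fresh medium.

The confusion requires either growth laid down before the damage or an inhibitor still present at the reading. You have neither. The filtrate is washed away, there are no yeast cells to carry over, and every colony must arise after exposure ends. Counting until the numbers settle also allows for slow starters.

Go ahead as written. For each strain, report treated colony counts as a percentage of the blank's. Those counts already measure recovery, so no further transfer is needed.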